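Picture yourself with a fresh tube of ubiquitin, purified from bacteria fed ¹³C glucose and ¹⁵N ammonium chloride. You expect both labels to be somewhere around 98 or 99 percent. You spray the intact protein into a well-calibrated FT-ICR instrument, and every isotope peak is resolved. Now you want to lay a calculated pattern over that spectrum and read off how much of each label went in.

Most people would edit the abundances in MATLAB's isotopicdist, then blame any mismatch on the spectrometer. But near full enrichment, that simulation can itself miss by 15 ppm or more. Separating carbon from nitrogen enrichment takes 1 ppm matching, because their shifts differ by just 6.3 mDa. So fit with a direct centroid calculator such as emass. The error's size is only thinly documented, so test your software. Its 100% peak should lie well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.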